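A proteomics researcher would naturally assume that biotin-tagged tissue, once stained using avidin, is useless for capturing the tagged proteins. Surely the tags are blocked? Yet after hot detergent extraction, it can give profiles much like unstained tissue, probably because the avidin unfolds while the biotin stays attached.

A milk microbiologist might similarly expect ethanol preservation to expose bacterial DNA to the enzyme used to clear away host DNA. Enough can survive for sensitive detection, though nobody knows why. Both would be writing off a usable signal.

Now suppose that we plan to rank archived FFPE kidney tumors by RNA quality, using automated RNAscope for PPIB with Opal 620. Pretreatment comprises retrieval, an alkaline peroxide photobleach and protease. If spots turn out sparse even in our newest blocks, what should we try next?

Look at what our schedule takes for granted: that bound probes couldn't survive the bleach. They are our biotin and our bacterial DNA, although the chemistry differs. Limited observations show that completed amplification trees tolerate it, while bleaching before hybridization harms staining, probably by breaking down RNA. We could be rejecting good blocks for damage we inflicted.

So next, bleach after AMP3 and before the first HRP reagent, while there is no dye to destroy. Use fresh 4.5% peroxide with 24 mM sodium hydroxide in PBS for half an hour on a lightbox, and rinse thoroughly with water and wash buffer. Against an unbleached adjacent section, you should see less background and similar counts.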